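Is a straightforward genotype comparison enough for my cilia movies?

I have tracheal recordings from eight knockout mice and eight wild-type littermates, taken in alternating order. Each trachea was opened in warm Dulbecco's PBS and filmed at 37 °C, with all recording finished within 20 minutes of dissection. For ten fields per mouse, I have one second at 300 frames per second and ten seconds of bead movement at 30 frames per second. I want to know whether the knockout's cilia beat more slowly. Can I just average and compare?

Most people would calculate a mean frequency for each mouse and compare the two groups, and that is the right analysis here.

The bath becomes a concern when trachea is held for hours. Without glucose, as in ordinary Dulbecco's PBS, beating gradually slows. In 150 mM NaCl, 4.15 mM KCl and 10 mM glucose it lasts 12 hours, but rises by around a third, so long experiments need controls matched for holding time. Plain saline causes trouble sooner, and immediately if it is cold.

Your recordings were over within 20 minutes, in a warm solution that contains potassium. Glucose is needed for sessions beyond about two hours, and your tissue had no time to develop that slow drift. You can proceed normally.

1. Select ciliated regions by the same rule in every movie, preferably with the genotypes hidden.
2. Extract brightness over time from each region and find the fundamental beat frequency in its Fourier spectrum. A one-second clip gives bins about 1 Hz apart. Check a few by counting beats in slow playback.
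3. Average the regions within each field, and then the fields within each mouse. Your sample size is eight per genotype.
4. Plot all sixteen values and report the difference with its 95% confidence interval. Welch's t-test is suitable, or you can include litter as a blocking factor if the animals came in matched sets.
5. Count beating cells per field in the longer clips, since a mutation could reduce their number while leaving the rate unchanged.
6. Track the beads and report their speed and directionality, which is net displacement over path length. Healthy fresh trachea scores above 0.9, and random jiggling scores near 0.2.

There is no reason to repeat the work in another solution or to apply a time correction. Read the difference as you would in any littermate comparison.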